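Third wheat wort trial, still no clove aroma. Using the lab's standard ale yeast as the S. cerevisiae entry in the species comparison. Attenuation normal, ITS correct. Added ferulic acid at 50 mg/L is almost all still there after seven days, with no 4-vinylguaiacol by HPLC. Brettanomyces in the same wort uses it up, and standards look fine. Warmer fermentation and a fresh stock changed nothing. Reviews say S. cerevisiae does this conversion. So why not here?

Your ale strain is almost certainly POF-negative (phenolic off-flavour negative). Making 4-vinylguaiacol requires working PAD1 and FDC1 genes, and most standard ale yeasts carry inactivating mutations in one or both, having been selected for clean flavour. The reviews are right about many S. cerevisiae strains, but ITS and attenuation can't tell you which kind you have. Your Brettanomyces result shows the wort and assay are fine, and neither warmth nor fresh stock will restore a broken gene.

For the next trial:

1. Get a POF-positive S. cerevisiae, such as Weihenstephan 68, Wyeast 3068 or WLP300.
2. Run it beside your ale strain, Brettanomyces and uninoculated wort, with 50 mg/L ferulic acid at 20 to 24 °C. Small tubes in triplicate will do.
3. Smell them on day three and run HPLC on days three and seven. Conversion by the wheat strain but not the ale strain settles it for practical purposes.
4. If you need the mechanism, sequence both genes in your strain, looking for premature stops or frameshifts.

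Keep your three trials as a valid negative, reported under the strain's name. For the species comparison, use three or more unrelated strains per species where you can, since the other entries, including Brettanomyces, can vary by strain too.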